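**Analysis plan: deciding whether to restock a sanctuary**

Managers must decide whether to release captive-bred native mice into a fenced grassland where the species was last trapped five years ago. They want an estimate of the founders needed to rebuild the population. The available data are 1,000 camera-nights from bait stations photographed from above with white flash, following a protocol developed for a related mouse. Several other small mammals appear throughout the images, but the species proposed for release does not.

Founder numbers depend on whether residents remain, so we will not assume a starting population of zero. Neither photographs of neighbours nor a protocol's success with relatives shows that this mouse visits cameras.

Because comparisons elsewhere conflict, we will first test cameras and box traps alternately in a surviving wild population. Dividing independent detections by working nights gives each method's rate, p. We will report 1 − (1 − p)^1000 for the cameras. If that detection chance is low, the sanctuary's status remains unknown, and release planning will wait for a resurvey with the stronger method.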